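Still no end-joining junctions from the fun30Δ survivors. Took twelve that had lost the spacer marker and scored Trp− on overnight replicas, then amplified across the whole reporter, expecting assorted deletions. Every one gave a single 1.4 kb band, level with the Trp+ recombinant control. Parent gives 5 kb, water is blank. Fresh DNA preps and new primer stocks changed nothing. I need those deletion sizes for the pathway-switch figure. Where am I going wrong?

Your PCR looks right, and those twelve are almost certainly recombinants. End joining would give assorted sizes, whereas spacer loss with a band matching the Trp+ control is just what single-strand annealing (SSA) produces. The blank water, correct parent band and fresh reagents argue against contamination. The weak step is treating Trp− on an overnight replica as evidence of end joining.

Most likely, overnight is too short for the fun30Δ colonies to show growth, especially if they recovered late and transferred few cells. Restreak all twelve from the master onto tryptophan dropout and complete medium, alongside the parent and a Trp+ recombinant, ideally also fun30Δ. Read them daily for four days. If they grow, rescore the whole experiment with that longer incubation for both genotypes. Replicas can still miss recombinants, so genotype a sample of any remaining negatives and add the corresponding share to your SSA count.

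Meanwhile, sequence the 1.4 kb products you already have. This will reveal any inactivating mutation in the restored TRP1, or a junction too close to the SSA size to resolve on a gel. If the sequence is intact but they still won't grow, test for silencing on dropout containing 5 mM nicotinamide. Failing that, introduce a TRP1 plasmid, using another marker for selection. Failure to complement would point to a defect elsewhere in the strain.

I'd hold the pathway-switch figure, because these clones all appear to have the same 3.6 kb SSA deletion. SSA may simply be slower in fun30Δ. Test that with a qPCR time course of the product, normalised to each strain's 24 hour value. Measure cutting alongside it, since slower cutting also delays product.

Zero out of twelve puts other deletions below roughly a quarter of this class at 95% confidence, so rare end joining remains possible. To look for it, screen survivors that kept the spacer marker by sequencing across the cut, since most end joining changes only a few bases. You can also remove SSA by comparing rad52Δ with rad52Δ fun30Δ, then check that the survivors depend on DNL4. Report events per cell plated, because reduced SSA alone raises end joining's share of survivors without making it any more frequent.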